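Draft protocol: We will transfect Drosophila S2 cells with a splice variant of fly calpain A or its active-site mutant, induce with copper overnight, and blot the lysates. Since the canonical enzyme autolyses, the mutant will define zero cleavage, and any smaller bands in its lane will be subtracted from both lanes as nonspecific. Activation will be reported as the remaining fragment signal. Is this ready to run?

Comments: The blank is assumed to be free of the thing being measured. A control that removes one cause still contains the effects of all the others, so treating it as empty hides real events. S2 proteases may cut this variant whether or not it works. You would then dismiss true fragments as antibody background and, if the lanes matched, report an active enzyme as inactive.

The mutation prevents only the enzyme's own cutting, and splice variants can be processed quite unlike the canonical protein. In melanoma cells, an 84 kDa calpain-3 variant and its mutant show comparable full-length bands and similar fragments, probably produced by other proteases, while essentially only the wild type injures the cells. Your variant may or may not do likewise, so revise the protocol before running it.

1. Add an empty-vector lane, harvested at the same time, and use it to identify background bands.
2. Lyse parallel samples directly in denaturing buffer to exclude cleavage during extraction.
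3. Measure activation separately, by cleavage of a substrate.
4. For each construct, divide fragment signal by fragment plus full-length signal. Read an unchanged fraction as pointing to other proteases, a partial drop as suggesting both routes, and vanished fragments as dependent on the construct's activity.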